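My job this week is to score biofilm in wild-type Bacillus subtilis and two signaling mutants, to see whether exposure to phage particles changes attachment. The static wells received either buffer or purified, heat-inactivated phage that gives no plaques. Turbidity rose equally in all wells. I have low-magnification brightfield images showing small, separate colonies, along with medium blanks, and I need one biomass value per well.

These images arise because clustered cells scatter light and look dark, whatever holds them together. That becomes a problem after substantial phage lysis, when matrix-deficient strains can form large aggregates that pass for biofilm and must be excluded using an infected matrix-null control. Here the phage was inactivated and growth was unaffected, so that source of aggregates is absent. A maximum object area would only risk discarding real colonies. I will invert the images, correct the background, apply one fixed threshold and sum the intensity within each mask as usual.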